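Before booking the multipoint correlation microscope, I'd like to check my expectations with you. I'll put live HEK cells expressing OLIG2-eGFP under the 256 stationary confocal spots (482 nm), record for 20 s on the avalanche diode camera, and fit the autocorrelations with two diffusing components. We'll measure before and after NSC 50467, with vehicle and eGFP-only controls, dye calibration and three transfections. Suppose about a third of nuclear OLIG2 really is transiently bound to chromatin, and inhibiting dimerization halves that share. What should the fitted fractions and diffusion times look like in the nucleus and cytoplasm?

Free OLIG2-eGFP should cross a confocal spot in roughly a millisecond, whereas transient chromatin binding should hold it there for tens to hundreds of milliseconds. Those timescales are far enough apart for a two-component fit, and 20 seconds samples both, although the slow time will be noisy at individual spots.

Bleaching could add a false slow component. A steady 10% intensity decline contributes a correlation of roughly 0.001, compared with a true amplitude of 0.01 to 0.05 for 20 to 100 molecules per spot. Mimicking a one-third share would require losses of roughly 20 to 50%, which would be obvious in the intensity traces. Such drift also extends over seconds and should appear in the eGFP-only control. With modestly expressing cells and power set to keep traces nearly flat, it is unlikely to explain a nuclear, drug-sensitive component.

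Brightness matters more for the exact numbers, because correlation amplitudes weight each species by its brightness squared. If both pools have similar brightness, the fitted share falls from about 0.33 to 0.17. If all bound molecules are fully fluorescent dimers and all free ones are monomers, it falls from about 0.50 to 0.29. Dissociation of free dimers could soften the decline, so counts per molecule relative to eGFP are useful for interpreting its size. The expected direction remains the same.

The nucleus should therefore show a dominant fast component at roughly 0.5 to 2 ms and a slow component at tens to hundreds of milliseconds, contributing around a third or somewhat more. NSC 50467 should reduce that slow fraction towards roughly 0.15 to 0.3, while vehicle leaves it unchanged. The fast time should change little, and the slow time may shorten if binding becomes briefer. The cytoplasm should be dimmer and predominantly fast, with little drug response, and eGFP alone should be essentially a single, faster component in both compartments.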